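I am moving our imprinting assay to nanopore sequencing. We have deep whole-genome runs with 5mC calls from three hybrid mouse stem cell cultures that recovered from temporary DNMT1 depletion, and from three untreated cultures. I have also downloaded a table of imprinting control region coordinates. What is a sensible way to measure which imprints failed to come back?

Treat the downloaded coordinates as provisional. They may divide a continuous imprinted region or stop short of its end, so clipping your calls to them can leave much of the evidence unused, however deep the run.

The main job is to view every covered CpG within, between and 1–2 kb around the entries. Mark stretches where untreated cultures are about half methylated and recovered cultures consistently show severe loss. If a stretch links two entries at one locus, fuse them. If it continues outward, follow it to its last supporting CpG. Do not simply enlarge every entry.

Depletion can leave other DNA hypomethylated too, so sort untreated reads by strain variants and check that added sites are methylated on the expected parental allele. You cannot locate an imprint that those controls already lack.

Now lock the intervals. Pool both alleles, calculate 100 × methylated calls / valid calls per CpG, and average all sites adequately covered in all six cultures, starting with a 20-read minimum. Present scores and site numbers for both downloaded and adjusted intervals, describing the latter as working boundaries.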